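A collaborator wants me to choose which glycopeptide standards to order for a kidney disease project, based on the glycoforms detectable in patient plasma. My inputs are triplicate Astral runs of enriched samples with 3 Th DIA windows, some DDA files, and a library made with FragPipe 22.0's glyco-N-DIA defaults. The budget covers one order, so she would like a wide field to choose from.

I should search the DIA files directly in Byonic, taking precursors from MS1, and keep repeat detections at 1% FDR. Choosing from the library could hide nearly half the candidates, because its export omits glycans without UniMod identifiers. More runs or searched glycans cannot fill that gap. I can measure it by dividing exported peptide-glycan pairs by identified pairs. I'd expect roughly a quarter of Byonic's depth from DIA-Umpire, and next to nothing from MSFragger reading DIA as DDA. Depth doesn't prove glycan identity, so I'll examine Y ions and monoisotopic assignments before ordering.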